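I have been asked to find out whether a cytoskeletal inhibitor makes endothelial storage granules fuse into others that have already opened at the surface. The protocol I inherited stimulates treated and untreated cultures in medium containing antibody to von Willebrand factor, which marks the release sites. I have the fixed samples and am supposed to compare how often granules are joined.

My first thought is that granules staying open longer will collect more partners. But actin disruption alone keeps them open for minutes without increasing cumulative fusion. The big rise requires added obstruction, such as antibody trapping the cargo, which probably stalls membrane retrieval. Having antibody in both groups cannot cancel that interaction. I need inhibitor and vehicle, each stimulated with and without antibody, then surface-labelled after fixation. I will score the fraction of fused granules touching another in serial sections and take the inhibitor's own effect from the antibody-free pair.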